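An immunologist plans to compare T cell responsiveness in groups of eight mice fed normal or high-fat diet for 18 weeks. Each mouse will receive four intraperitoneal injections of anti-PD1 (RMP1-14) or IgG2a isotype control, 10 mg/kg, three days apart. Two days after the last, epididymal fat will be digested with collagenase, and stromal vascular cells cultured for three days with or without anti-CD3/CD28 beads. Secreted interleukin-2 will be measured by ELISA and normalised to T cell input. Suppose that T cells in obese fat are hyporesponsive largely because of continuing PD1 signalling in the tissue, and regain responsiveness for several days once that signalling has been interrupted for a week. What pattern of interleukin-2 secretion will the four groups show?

The ELISA sees IL-2 that has been secreted and not yet consumed. In these cultures, the bead-dependent part comes essentially from T cells, and normalising to input accounts for differences in their starting number.

My first question is whether the antibody reaches those cells, since obese fat is relatively poorly perfused. To hide the effect, delivery would have to leave much of the PD1 unblocked for most of the course. But 10 mg/kg is a generous dose, IgG persists for days and enters tissue fluid, and four injections provide eleven days of exposure in a cavity that contains the fat pad. Failure on that scale seems unlikely, and the supposed week of interruption should be met.

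Could recovery fade once digestion washes away free antibody and the cells sit beside PD-L1-bearing macrophages? It would have to fade almost immediately, because much IL-2 is made in the first day of stimulation. Blockade should continue until harvest, and the supposed recovery lasts several days, so the timing works.

I also wonder about regulatory T cells, which consume IL-2, are abundant in lean fat and may expand under PD1 blockade. They could alter the size of the differences, but would have to absorb nearly all the extra secretion to conceal a substantial rescue. If PD1 were irrelevant, I would expect both obese groups to remain similarly low, which is distinguishable from recovery.

I therefore expect strong bead-induced IL-2 in lean isotype mice, similar or slightly higher levels in lean anti-PD1 mice, and low levels in obese isotype mice. Obese anti-PD1 mice should show a clear rise towards the lean values, though not necessarily all the way. Unstimulated wells should be low throughout. The telling result is a diet-by-treatment interaction, with blockade helping obese mice much more than lean ones.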